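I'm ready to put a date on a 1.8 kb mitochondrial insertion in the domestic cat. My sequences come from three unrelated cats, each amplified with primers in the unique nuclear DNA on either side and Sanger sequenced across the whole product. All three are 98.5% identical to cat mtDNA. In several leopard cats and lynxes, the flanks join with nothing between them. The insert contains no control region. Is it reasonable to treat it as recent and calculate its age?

Yes, treat it as recent and calculate the age from the sequences you have. High identity deserves suspicion when it comes from an assembly consensus, where abundant mitochondrial reads may have replaced an old insertion's bases. You read the entire insert from products primed in the nuclear flanks, so that replacement had no opportunity to occur. Your cats also agree with each other, and the empty sites fit a recent origin.

Reconstruct the ancestral mitogenome for a cat clade whose common ancestor predates the insertion, and call that ancestor's age T. Within your segment, list the positions where the ancestor differs from modern domestic cat mtDNA. The fraction at which your insert matches the modern base is f, and its age is (1 − f) × T. Your alignment comfortably exceeds the 150 bp minimum.

Compare the answer with the insert's placement in a mitochondrial tree and with the leopard cat split, which is a likely upper bound. Quote a range, since T is uncertain and f may rest on fairly few sites.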